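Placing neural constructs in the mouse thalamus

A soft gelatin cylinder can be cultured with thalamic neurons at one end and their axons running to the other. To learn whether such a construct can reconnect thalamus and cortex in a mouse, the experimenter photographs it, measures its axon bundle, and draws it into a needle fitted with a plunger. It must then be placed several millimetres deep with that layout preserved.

Close the needle tip with a breakaway sheath before it enters the brain. Tissue can push into a bore as narrow as 420 µm and crush the construct lengthwise on the way down. A fixed plunger protects only the release, and loading flush with the tip makes the construct bear the load.

Take thin polymer tubing that just fits over the needle, long enough to grip above the skull while leaving bare shaft above. Heat-seal one end, trim the seal to 0.5 mm, and make three lengthwise cuts through it. Confirm in gel that it survives insertion yet tears with a gentle pull. Slide a sterile sheath over the loaded needle, open the dura, descend fully, and clamp the needle. Pull the sheath up to split the seal, then withdraw needle and sheath over an independently held plunger.

The sheath widens the track by roughly 150 µm. Support is limited to qualitative observations in rats, so check a few mice immediately after delivery, comparing cell body and axon zones in thick, labelled, cleared slabs with the culture photographs.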